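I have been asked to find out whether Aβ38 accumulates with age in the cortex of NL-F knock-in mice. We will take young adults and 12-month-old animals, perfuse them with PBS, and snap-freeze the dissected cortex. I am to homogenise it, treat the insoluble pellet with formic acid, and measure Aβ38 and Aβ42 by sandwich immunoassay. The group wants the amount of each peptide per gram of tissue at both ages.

These numbers come from peptide that is dissolved out of a pellet, captured by antibodies on a plate, and read against known standards. I should go through that route for anything that could make Aβ38 seem absent.

NL-F mice, formic acid and Aβ38 together remind me of a problem in histology. In formic-acid-treated paraffin sections from this line, plaque Aβ38 is undetectable after paraformaldehyde but visible after Bouin's fluid, though the evidence is slim. In NL-G-F mice, the same choice decides whether plaques have a diffuse Aβ38 halo or look compact. Nobody knows the cause. If I were interpreting such slides, I would fix opposite hemispheres in the two solutions and compare them first.

My cortex, however, goes straight into the freezer and then the homogeniser. It never meets a fixative, so whatever explains the staining difference has no chance to act. Setting aside a hemisphere for Bouin's would use up tissue without checking anything in this assay.

The ordinary procedure will do:

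1. I will dissect the same region from every mouse, weigh it and freeze it promptly.
2. I will homogenise all samples at the same ratio of buffer to tissue and spin down the insoluble material.
3. I will extract the pellets in formic acid, then neutralise and dilute the extracts as the assay requires.
4. I will run both ages on each plate, with blanks and standards in matching buffer.
5. I will multiply each concentration by its dilution factor and extract volume, then divide by tissue weight.
6. I will compare ages with the mouse as the unit, listing any reading under the detection limit as such.

The report will describe insoluble peptide in the cortex, which is what was requested. I am going ahead as planned, with no fixative comparison.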